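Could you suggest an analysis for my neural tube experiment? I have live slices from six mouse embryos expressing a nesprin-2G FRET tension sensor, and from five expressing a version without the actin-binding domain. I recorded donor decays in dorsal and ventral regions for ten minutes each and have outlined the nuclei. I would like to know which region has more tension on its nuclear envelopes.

Truncated controls usually have shorter donor lifetimes than their sensors, but nuclear envelope controls in mouse embryos can read longer. Evidence for this reversal is limited, so test your own pair before subtracting anything.

1. Fit each field with two exponentials and the instrument response, using Poisson likelihood and a consistent automatic tail cutoff. Treat the fast component as probable autofluorescence. Fix its lifetime and the response, refit each envelope's pooled photons, and keep the slower lifetime.
2. Add donor-only embryos. They should read longest and define zero FRET.
3. Confirm that your truncation reaches the envelope and reads alike dorsally and ventrally. Compare its mean with the sensor's.
4. Check that a Rho-kinase inhibitor shortens the sensor's lifetime relative to vehicle. Stretch some slices too, examining mean and variance.

Accept a well-localised, stable control as baseline if it reads shorter and relaxation moves the sensor towards it. A longer control proves neither compression nor failure. Once force dependence holds, compare dorsal and ventral sensor lifetimes within each embryo. Longer means more tension.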